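A bacterial taxonomist would naturally trust a genus assignment supported by several tree-building methods. But close freshwater genera differ by few bases, and small errors in the reference alignment can misplace a sequence. Every method reads that alignment, so all can repeat the mistake.

Similarly, bursting, sensitivity to a wall-targeting drug and constant stress signalling seem to prove that a yeast mutant has a weak wall. Retained glycerol can produce all three, probably through pressure on a strengthened wall. In both fields, one overlooked factor sways every witness.

**Exercise**

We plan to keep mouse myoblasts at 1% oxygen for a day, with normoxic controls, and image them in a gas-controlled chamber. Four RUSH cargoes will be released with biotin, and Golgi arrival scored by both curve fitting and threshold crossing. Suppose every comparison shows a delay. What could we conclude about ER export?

**Solution**

These eight comparisons have a single point of entry, and an error introduced there travels into them all. The two analyses read the same movies, as the trees read one alignment. The four cargoes all await unhooking, so slow release could mimic poor export, as glycerol mimics a weak wall. We might wrongly announce a general block.

We can conclude only that RUSH arrival is delayed. An effect of hypoxia on release is conjecture, but in long-starved epithelial cells RUSH can lag while other cargoes look normal. Reanalysis cannot settle this, so collect new measurements. Use an aggregating FKBP cargo, freed with 50 µM SLF ligand in medium at the matching oxygen level, and endogenously tagged ERGIC-53, which needs no trigger. Report each hypoxic-to-control ratio separately. A general defect should slow both, while a delay confined to RUSH is specific to those cargoes or that assay.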